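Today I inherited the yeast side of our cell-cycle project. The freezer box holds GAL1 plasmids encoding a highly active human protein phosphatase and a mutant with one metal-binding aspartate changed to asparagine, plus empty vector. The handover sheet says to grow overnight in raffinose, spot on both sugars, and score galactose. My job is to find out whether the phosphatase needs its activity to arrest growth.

What would I conclude if both versions failed on galactose? Very little. One substitution might leave some activity, and induction could multiply that into an inhibitory dose. Meanwhile, wild type might already act at the level that escapes glucose repression. I need to score glucose as an experiment in its own right.

That also rules out raffinose, where derepression could enrich suppressors. I'll transform afresh, watch for tiny wild-type colonies, and grow independent picks in selective glucose. Loading will rest on matching OD600 at 1.0. Then I'll spot fivefold dilutions, 4 µL each, on both selective plates and allow three to five days at 30°C.

If wild type alone trails vector on glucose, I have evidence for catalysis even with two empty galactose rows. If glucose shows no defect, I'll use galactose, moving to a titratable promoter should both fail there. Failure of both on glucose means lowering expression.

I don't know that this phosphatase behaves this way, so both plates stay. I'll also verify mutant protein and measure its activity in vitro.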